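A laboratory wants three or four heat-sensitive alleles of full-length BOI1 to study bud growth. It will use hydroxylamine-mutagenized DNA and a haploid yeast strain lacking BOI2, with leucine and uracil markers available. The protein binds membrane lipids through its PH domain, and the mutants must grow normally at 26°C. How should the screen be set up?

Any such screen uses an environmental change to expose a weak protein, but the cell responds to that change too. If its response offsets the weakness, a harsher test can reveal fewer mutants. In this case, heating to 37°C may supply additional PI(4,5)P2 for a damaged PH domain to grip. Whatever the mechanism, the conventional hot plate lets useful alleles pass as healthy.

Several boi1 mutants that grow at 37°C cannot grow at 35°C, so 35°C should decide the screen. Make the library by error-prone PCR, because hydroxylamine cannot produce the known W794R and F799S substitutions, and carry it on a centromeric LEU2 plasmid, since integration has failed to yield these alleles. Delete chromosomal BOI1 under cover of a wild-type URA3 plasmid, then remove that cover on 5-FOA at 26°C. Replicate roughly 15,000 colonies to 26°C, 35°C and 37°C, verifying the shelf temperatures. After two days, keep those that grow at 26°C and fail at either warmer temperature, and confirm them by serial dilution and rescue with wild-type BOI1.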